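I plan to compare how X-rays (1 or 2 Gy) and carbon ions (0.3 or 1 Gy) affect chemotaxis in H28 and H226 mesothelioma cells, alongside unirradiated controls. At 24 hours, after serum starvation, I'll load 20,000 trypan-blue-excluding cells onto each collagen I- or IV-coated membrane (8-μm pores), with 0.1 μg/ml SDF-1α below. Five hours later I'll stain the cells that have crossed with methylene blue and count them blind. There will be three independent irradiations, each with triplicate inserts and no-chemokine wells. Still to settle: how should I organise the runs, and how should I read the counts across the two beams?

A cell given these doses sustains DNA breaks, begins repair within minutes and may pause in G2. At 24 hours it is usually intact and able to crawl, even if it will eventually lose the ability to divide. Could dying cells masquerade as poor migrants? That would require substantial death during the five-hour assay, which is unlikely at these doses after loading equal viable numbers. Five hours also leaves little opportunity for division to inflate control counts.

The cell also experiences the journey to the beam, cooling, waiting, starvation and detachment. These may differ between facilities, but a day's recovery should erase most brief disturbances, and a sham that travels alongside captures what remains. Once on the membrane, the cell attaches and may cross with or without SDF-1α, which the no-chemokine wells reveal.

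The plan is sound. Each irradiation should have its own sham, with matched passage, starvation and time to loading, and with both lines and coatings run together where practical. Average the triplicate inserts, leaving three independent values per condition. Within each line and coating, report basal migration and the SDF-1α-induced increment relative to the concurrent sham, keeping the raw counts visible. Parallel changes with and without chemokine indicate altered general motility or adhesion, whereas a disproportionate change with chemokine indicates altered responsiveness. Compare beams directly at 1 Gy, and treat the other doses as dose-response points, since calling them biologically equivalent requires survival data for these lines.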